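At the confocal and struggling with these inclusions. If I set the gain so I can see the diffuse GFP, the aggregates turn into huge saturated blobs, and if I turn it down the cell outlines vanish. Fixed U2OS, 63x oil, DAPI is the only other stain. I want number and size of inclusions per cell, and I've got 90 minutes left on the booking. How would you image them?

Take two GFP images of every field, one at low gain for the inclusions and one at high gain for the cell outlines. Set them up as sequential tracks alongside DAPI so they line up. You'll measure inclusions only in the dim image, so saturation in the bright one is fine.

Spend ten minutes setting up on the sample with the brightest inclusions. Choose 12 or 16 bit, set the pinhole to 1 Airy unit and use the range indicator to put the brightest aggregates just below saturation, since clipping inflates their apparent size. For the second track, raise the gain until you can just trace the cell edges, and acquire it after the dim one. If you're using a HyD or GaAsP detector that trips on overload, use a conventional PMT for that track. Keep both settings fixed across samples.

Aim for pixels of about 0.1 to 0.15 µm at 1024 by 1024, with little or no averaging. Take stacks through the whole cell at 0.5 µm steps, because a single plane will miss inclusions. Time the first one. At about two minutes per field, you can collect 30 to 35 and still have time to save. Pick fields by DAPI to avoid favouring dramatic cells, and rotate between conditions so none gets left out. If it's too slow, reduce the bright image to one plane near the coverslip, where U2OS are widest.

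If two tracks prove awkward, take one unsaturated stack with fourfold line averaging and turn up the display contrast. The outlines are often there even when the screen looks black.

Save in the native format. Later, in CellProfiler or Fiji, use the nuclei as seeds to segment cells in the bright image, then apply one thresholding rule to maximum projections of the dim stacks. Report size as area, since axial blur exaggerates volumes.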